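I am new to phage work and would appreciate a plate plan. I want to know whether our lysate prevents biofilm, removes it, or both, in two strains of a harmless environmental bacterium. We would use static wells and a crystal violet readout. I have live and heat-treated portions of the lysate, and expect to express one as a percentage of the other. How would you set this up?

You need a third condition, an equal volume of plain medium, and it should be your denominator. Heated lysate may encourage biofilm, so your percentage could miss stimulation and flatter removal. The evidence comes from phage Thanatos on young Shewanella oneidensis biofilms and is inconsistent across labs, so spend a few wells testing your own.

Start with 200 µL of culture per well at an OD600 of 0.15. Add 10 µL of live lysate at your working dose (P), matching diluted heated lysate verified to give no plaques (H), or medium (U). For prevention, dose at inoculation and stain at 24 hours. For removal, dose day-old films and stain up to 24 hours afterward. Give each strain and timing all three conditions, in three independent experiments.

Subtract blanks and report P/U and H/U for each experiment, describing them as effects of the whole preparation. Wherever H/U sits consistently near one, your original percentage is fine. Everywhere else, give both comparisons and lead with P/U.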